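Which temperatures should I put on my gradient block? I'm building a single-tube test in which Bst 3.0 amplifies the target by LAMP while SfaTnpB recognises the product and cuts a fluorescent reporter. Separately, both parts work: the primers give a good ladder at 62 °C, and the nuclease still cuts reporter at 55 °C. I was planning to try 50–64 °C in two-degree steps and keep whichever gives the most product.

Move the gradient down by about 10 °C and judge by reporter signal. Each activated nuclease cuts many reporters, so detection needs less amplicon than a gel can show. Choosing by yield steers you towards temperatures that give handsome ladders and no fluorescence. Activity alone at 55 °C only sets a ceiling.

1. Run the complete mix at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies. Compare fluorescence with matched no-template controls.
2. Give the nuclease a fixed amount of heat-inactivated amplicon with primers, polymerase, both or neither. If they inhibit, try a third of the primers and about 30% less polymerase and other LAMP reagents.
3. Repeat the cooler temperatures with dilutions down to a few copies per microlitre. Keep the one that consistently detects the lowest input in a fixed time with negative controls, extending the range if an edge wins.
4. Check real extracts and close non-targets against qPCR, since cooler reactions may misprime.

Expect about 48 °C for 40 minutes. The evidence covers few primer sets and nothing below 46 °C, so let your scan decide.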